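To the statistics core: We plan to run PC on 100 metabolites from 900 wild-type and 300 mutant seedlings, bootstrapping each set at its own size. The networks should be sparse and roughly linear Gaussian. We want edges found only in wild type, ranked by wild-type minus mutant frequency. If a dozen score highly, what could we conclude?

Your groups differ in size, and more observations reveal more edges, so subtracting frequencies favors the bigger group. That can work against a search for edges unique to the smaller one, where trimming the bigger dataset tends to lower the subtracted term at no cost to the signal.

Your targets, however, belong to the larger group. For networks like yours, at a threefold size ratio, cutting wild type to 300 would usually sacrifice more signal than it removed bias.

So go ahead: resample with replacement at 900 and 300, and subtract as planned. The dozen would be your best candidates for wild-type-only edges, though the scores are heuristic and some could be weak shared edges.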